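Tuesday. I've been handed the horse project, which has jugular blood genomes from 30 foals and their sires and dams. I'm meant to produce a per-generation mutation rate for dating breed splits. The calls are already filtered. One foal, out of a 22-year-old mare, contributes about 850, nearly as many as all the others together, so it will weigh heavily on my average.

First I need to see where those 850 sit, and whether either parent lacks heterozygosity wherever they crowd together. If the mare's blood is mostly one clone missing a segment, her foal could inherit alleles I'd barely see in her reads. Tightening the foal's filters wouldn't remove true heterozygotes.

I don't know how common this is in horses, so I'll compare both parents with the other adults there and request hair roots if it's unclear. If the loss holds up, I'll mask it, check that the remainder looks ordinary, and average without that trio.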